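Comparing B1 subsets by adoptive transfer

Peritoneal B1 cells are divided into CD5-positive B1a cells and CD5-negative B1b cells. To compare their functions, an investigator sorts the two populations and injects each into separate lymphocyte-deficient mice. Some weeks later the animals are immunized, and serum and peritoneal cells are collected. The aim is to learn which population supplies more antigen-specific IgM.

The customary analysis compares group titers, sometimes per total B cell, and so assumes that each graft keeps its identity. Yet even a clean B1a graft can become mixed through CD5 loss or contaminant expansion, whereas B1b grafts tend to remain B1b. A true difference can then shrink or vanish.

Count both subsets in every recipient. Define B1 cells independently of CD5 (CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative), and set the CD5 boundary with a staining control and intact wild-type cells. Each subset's number equals its fraction of live cells multiplied by the live lavage count. Examine these numbers by group first.

Next, graph each animal's specific IgM against its B1a number and, separately, its B1b number. Obtain Spearman correlations and confirm that trends hold within groups. Titers rising with B1b number in both groups suggest CD5-negative responders, although an equally good relationship with total B1 number points to engraftment.

The supporting evidence is slight and differs among laboratories, so verify composition in each experiment. Where grafts keep their phenotype, comparing groups remains valid.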